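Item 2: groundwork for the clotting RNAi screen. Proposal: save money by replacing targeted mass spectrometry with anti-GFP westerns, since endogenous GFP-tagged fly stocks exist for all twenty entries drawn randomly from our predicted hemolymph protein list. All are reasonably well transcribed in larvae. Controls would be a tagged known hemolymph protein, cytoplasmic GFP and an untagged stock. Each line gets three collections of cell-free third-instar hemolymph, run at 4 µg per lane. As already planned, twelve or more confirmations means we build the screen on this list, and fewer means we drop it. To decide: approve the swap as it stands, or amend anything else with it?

Random selection makes the twenty entries a fair sample, and because stocks exist for all of them, availability adds no bias. Endogenous tagging avoids overexpression artefacts. Cytoplasmic GFP should reveal leakage from damaged cells, the untagged stock will expose nonspecific bands, and three collections guard against one bad bleed. A reproducible band of the expected size would therefore be good evidence.

A blank lane is harder to interpret. Third-instar hemolymph is very concentrated and dominated by larval serum proteins, so 4 µg represents a small fraction of a microlitre, most of its protein being storage material. A protein making up one part in 100,000 would contribute just 40 pg, which a routine western could miss. Reasonable transcription shows that the genes are active, but circulating levels also depend on the size of the source tissue, secretion and turnover. Clotting enzymes and regulators can work at low concentrations. The known hemolymph control, if abundant, would give a strong band without showing that scarcer proteins are detectable, and it cannot reveal whether GFP impairs secretion of another fusion.

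These errors mostly push the count downward, while the cutoff of twelve was chosen for targeted mass spectrometry. If fifteen entries really circulate and the westerns miss four, you would discard a good list. Loading more offers only partial relief because the storage proteins distort the gel, and lowering the cutoff would mean guessing the miss rate.

Approve the swap, but amend the decision rule so that westerns alone cannot reject the list. With twelve or more confirmations, build the screen and keep the full saving. With fewer, run targeted mass spectrometry on untagged hemolymph for only the unconfirmed entries, then build if the combined count reaches twelve and drop the list if it does not.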